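A pass mark modelled on typical positives makes its mistakes among the atypical ones, and the survivors then seem to confirm the model.

In computational pocket finding, FTMap counts clusters of small probe molecules settling on a protein. The count required for soluble proteins excludes many real regulatory pockets in G protein-coupled receptors, probably because competing sites take probes and neighbouring spots divide a pocket's share.

In immunoblotting, researchers often accept only bands of the predicted mass. Native claudin-23 from colon cells can migrate at about four times that mass, probably in detergent-resistant assemblies, and be dismissed. In each field a real case is rejected before independent evidence is sought.

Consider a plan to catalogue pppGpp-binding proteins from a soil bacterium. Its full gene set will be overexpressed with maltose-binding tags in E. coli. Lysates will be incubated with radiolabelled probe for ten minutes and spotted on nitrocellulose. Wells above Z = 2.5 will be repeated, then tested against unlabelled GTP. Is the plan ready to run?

Here Z stands where the cluster count and predicted mass stood. Like the count, it depends on what else is present: host and overexpressed GTP-binding proteins also capture probe, probably making selective binders less exceptional. The catalogue could therefore overstate how often pppGpp targets also bind GTP.

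The plan needs one change. Unlike the parallels, it calls for altering the reaction itself, because GTP can expose binders that would never have reached the follow-up. The size of this benefit is not established.

Before spending lysate on repeats, allocate two complete passes, with and without 100 µM GTP. For each, mix 10 µL lysate with 10 µL of roughly 0.2 nM probe and spot about 2 µL. Score plates and conditions separately. Advance wells above 2.5 in either pass, since GTP also removes real targets that bind both nucleotides, and confirm with purified-protein binding curves.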